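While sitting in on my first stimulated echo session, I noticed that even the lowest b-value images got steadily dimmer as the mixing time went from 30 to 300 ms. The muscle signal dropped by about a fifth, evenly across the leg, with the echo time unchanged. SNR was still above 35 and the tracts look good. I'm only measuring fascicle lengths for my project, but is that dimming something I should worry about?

No, that dimming is normal. During the mixing time, a stimulated echo stores the magnetisation along the main field, where it is protected from T2 decay but still relaxes with T1. The signal therefore falls as exp(-TM/T1), even with a fixed echo time and almost no diffusion weighting.

Your numbers fit this well. Muscle T1 is about 1.4 s at 3T, so an extra 270 ms should cost about 18% of the signal. At 1.5T, where T1 is nearer 1.1 s, it would be about 22%. An even drop across the leg is also what you would expect from relaxation.

It won't bias your fascicle lengths. At a given mixing time, T1 decay scales the reference and diffusion-weighted images by the same factor, so it cancels in the tensor calculation. The only cost is SNR, and above 35 you have plenty for reliable fibre directions.

You can keep the protocol as it is and get on with the analysis:

- Fit each mixing time separately with its own low b-value images, so that relaxation isn't mistaken for diffusion.
- Use the same mixing time for everyone's length measurements. Longer times increase anisotropy and can define the fibre direction better, so 300 ms is a reasonable choice at your SNR.
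- Keep the tracking settings fixed across participants, and check that tracts end at the aponeurosis or muscle surface, since stopping rules strongly affect the lengths you get.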